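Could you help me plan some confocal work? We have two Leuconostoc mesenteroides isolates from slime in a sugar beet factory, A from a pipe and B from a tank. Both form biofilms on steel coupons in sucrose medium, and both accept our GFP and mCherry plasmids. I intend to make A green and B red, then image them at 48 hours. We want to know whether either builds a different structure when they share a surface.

Make each isolate in both colors, and let imaging decide which pair you mix. A reporter construct can make one isolate clump while leaving another unchanged. With only a red B, you could mistake an effect of the plasmid for the character of the tank isolate. Growth curves, plate counts and crystal violet cannot settle this, because similar amounts of bacteria can form very different structures.

1. Construct A-GFP, A-mCherry, B-GFP and B-mCherry.

2. Grow each separately on your coupons, alongside both unlabeled parents, in at least three independent experiments.

3. Apply one spectrally separate counterstain to all six strains, and include fluorescent dextran during growth to show glucan. Take stacks at five or more sites per coupon. In the counterstain channel, compare lawn versus aggregate form, coverage, aggregate size and thickness.

4. Discard any labeled strain that consistently differs from its parent by more than replicates differ from each other. If the green and red versions disagree, the parent decides, since GFP is not automatically harmless.

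5. Choose among the strains that pass. If mCherry changes only B, use A-mCherry with B-GFP. If all four pass, grow both color assignments and confirm that the arrangement follows the isolate. Never average in a mixture containing an altered strain. If no valid pair remains, change the reporter or vector.

6. Grow the chosen strains alone and mixed 1:1, keeping the total inoculum constant. Measure each isolate's height, volume per area and overlap with its partner, looking at side views as well as projections. Compare each strain in the mixture with that same labeled strain alone.

The evidence for this artifact is thin and comes from Streptococcus mutans. Its size and frequency are unknown, and the resistance marker could be responsible rather than the protein. There is therefore no reason to ban mCherry, and your single-strain images will show whether either plasmid affects your isolates.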